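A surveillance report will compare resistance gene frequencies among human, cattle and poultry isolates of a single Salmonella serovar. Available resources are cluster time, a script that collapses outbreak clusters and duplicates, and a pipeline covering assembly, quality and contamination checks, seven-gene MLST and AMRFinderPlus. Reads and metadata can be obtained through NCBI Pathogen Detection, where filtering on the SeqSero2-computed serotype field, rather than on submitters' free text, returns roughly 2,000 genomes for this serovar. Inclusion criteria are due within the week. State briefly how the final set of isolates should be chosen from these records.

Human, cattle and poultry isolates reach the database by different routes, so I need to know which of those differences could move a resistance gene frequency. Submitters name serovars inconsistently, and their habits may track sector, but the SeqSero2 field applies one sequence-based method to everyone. Would I get those same calls myself, though? I haven't seen the versions, settings or inputs behind them, and the pipeline never types the antigen genes. Seven-gene MLST can miss a close relative with a different flagellin. If such a relative were concentrated in one host, its resistance genes would distort the comparison.

That identifies an unchecked assumption without telling me whether it fails. The reason to take it seriously is empirical: stored and locally generated SeqSero2 calls can disagree for a small but systematic share of genomes. The explanation is unknown, and the evidence is too limited to predict a rate here. Tabulating fresh calls against stored ones will show it for little cluster time.

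I would include records with an unambiguous source that pass quality and contamination checks and are confirmed by local SeqSero2 and SISTR antigen calls, run across the whole set. Conflicting isolates stay out unless a tree of the disputed antigen gene and genome clustering both support membership, whatever name MLST or cgMLST suggests. Collapsing duplicates and outbreaks within each source then gives the final set.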